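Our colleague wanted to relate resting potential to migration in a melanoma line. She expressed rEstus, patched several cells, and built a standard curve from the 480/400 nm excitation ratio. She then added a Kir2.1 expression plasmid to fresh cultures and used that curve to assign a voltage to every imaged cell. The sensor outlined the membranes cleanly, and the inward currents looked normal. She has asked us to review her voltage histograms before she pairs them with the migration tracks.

The voltages assigned to the Kir2.1 cultures need recalibration. Kir2.1 alters rEstus itself, so the same voltage can produce a different ratio. Expect a response smaller by roughly a quarter, depending on expression, and a more positive midpoint. Ratioing does not remove this distortion, and clean localization and normal currents do not exclude it. Some of the histogram's width could reflect unequal channel expression acting on the sensor.

The essential repair is to patch cells with the same Kir2.1 expression as those imaged. Record their ratios from −120 to +80 mV and rebuild the standard curve. Also plot each cell's response against current density at −120 mV. If responses shrink at larger currents, one pooled curve will misread individual cells. Suppression that persists with nonconducting Kir2.1-V302M would exclude clamp error as the explanation.

For new cultures, she could use Kir2.2 titrated against measured resting potential, or try the sensor mutation A79W and recheck its curve and kinetics. Evidence for this interference is limited to overexpression in two cell lines, so her own recordings should determine the correction.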